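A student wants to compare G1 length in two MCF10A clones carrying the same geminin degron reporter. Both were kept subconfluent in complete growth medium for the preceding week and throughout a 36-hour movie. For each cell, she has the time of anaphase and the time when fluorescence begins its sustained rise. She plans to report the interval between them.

Question 1. When does reporter onset call S-phase entry too early?

It does so in the first cycle after mitogen starvation, when detectable EdU incorporation in MCF10A cells trails onset by about an hour.

Question 2. Does that apply to these clones?

It does not. Both have been cycling in complete medium, where onset and the start of replication roughly coincide.

Question 3. How should she calculate G1 length?

She should subtract anaphase time from onset time as planned, using one onset detector for both clones and adding no offset.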